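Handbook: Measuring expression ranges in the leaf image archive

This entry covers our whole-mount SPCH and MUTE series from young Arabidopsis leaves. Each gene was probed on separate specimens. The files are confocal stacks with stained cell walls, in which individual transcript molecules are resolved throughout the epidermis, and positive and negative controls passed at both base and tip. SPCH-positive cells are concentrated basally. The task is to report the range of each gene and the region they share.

These images already resolve single transcripts across the tissue. A basal SPCH pattern deserves suspicion when it comes from a colour precipitate, which can leave solitary cells undetected and calls for remapping with amplified fluorescence. That sensitivity gap is absent here, so measure the existing files in the ordinary way.

1. Set the scoring threshold from the negative controls and keep it fixed, so that background is treated consistently.
2. Mark positive cells along the whole leaf. Check orthogonal views, because projections can make deeper signal appear epidermal.
3. Divide each cell's distance from the base by the length of its leaf, which puts all specimens on one scale.
4. Plot these positions against leaf length for both genes, since the domains can shift during growth.
5. Report the shared interval at matched sizes as regional overlap. The genes were probed in different specimens, so the data do not show whether any single cell contains both transcripts.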